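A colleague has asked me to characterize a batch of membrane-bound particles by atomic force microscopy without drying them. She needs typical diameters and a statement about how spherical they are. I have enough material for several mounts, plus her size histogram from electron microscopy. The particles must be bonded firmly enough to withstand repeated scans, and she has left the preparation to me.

Most people would reach for EDC/NHS on a gold-supported monolayer to avoid a polycation, and trust a volume correction to handle any squashing. I should resist that. A carboxyl/methyl monolayer can bind fewer vesicles, lower their heights and cut even the corrected diameter by about half. Rupture or selective binding may be responsible, and arithmetic reverses neither.

I will begin instead with freshly split mica and three 30-minute incubations, each ending in a PBS wash: 0.01% poly-L-lysine, 0.2% glutaraldehyde, and particles free of buffer amines.

After imaging about 100 under PBS, I need each height H, tip-corrected diameter D and equivalent diameter (D²H)^(1/3). Average H/D could fool me, since debris can be round. I will plot H/D against equivalent diameter, where a downward trend means that bigger particles flatten more, and then overlay my sizes on her histogram.

That overlay decides whether I keep the surface, because the advice rests on little evidence and may not extend to fully carboxylated or PEG coatings. Even good mounts give H/D around two thirds, so I will label the shapes as immobilized.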